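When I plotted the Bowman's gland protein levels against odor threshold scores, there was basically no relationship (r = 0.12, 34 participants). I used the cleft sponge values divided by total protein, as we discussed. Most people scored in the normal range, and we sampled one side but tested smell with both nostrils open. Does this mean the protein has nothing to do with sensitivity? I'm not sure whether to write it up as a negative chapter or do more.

No, it means you haven't detected a relationship. With 34 people, the 95% confidence interval runs from about -0.23 to 0.44, so a strong correlation in this group is unlikely, but a moderate one remains possible.

Three things could be hiding one:

- Mostly normal scores leave little variation to explain, and threshold tests are noisy.
- Testing both nostrils mainly reflects the better side, which may not be the one you sampled.
- Even well-placed cleft sponges may collect mostly respiratory mucus, plus leaked plasma, so your ratio may partly reflect what each sponge picked up.

I'd write the chapter now, after one limited reanalysis. Keep the ratio as your primary result, then model threshold against log concentration per mL, with total protein and age as covariates, labeled as exploratory. If you have sample left, albumin will help identify leakage. Show the scatterplot and interval, and conclude that you found no clear association in sponge samples from a mostly normosmic group for the odorant tested.

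If you have time for more, bring back 10 to 15 people twice, testing each nostril before sampling. Sponge one side and lavage the other with 1 mL of warm saline, kneeling forehead to floor for a minute. Saline pooling in the cleft can be much richer in gland secretions per unit protein, but check for your target by comparing both ratios with a respiratory sponge's. If the protein doesn't repeat well within a person, fix that before recruiting. If it does, a follow-up needs about 85 people to detect r = 0.3 with 80% power, including some with reduced smell and ideally using an odorant the protein plausibly binds or metabolizes. The chapter can stand without that study.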